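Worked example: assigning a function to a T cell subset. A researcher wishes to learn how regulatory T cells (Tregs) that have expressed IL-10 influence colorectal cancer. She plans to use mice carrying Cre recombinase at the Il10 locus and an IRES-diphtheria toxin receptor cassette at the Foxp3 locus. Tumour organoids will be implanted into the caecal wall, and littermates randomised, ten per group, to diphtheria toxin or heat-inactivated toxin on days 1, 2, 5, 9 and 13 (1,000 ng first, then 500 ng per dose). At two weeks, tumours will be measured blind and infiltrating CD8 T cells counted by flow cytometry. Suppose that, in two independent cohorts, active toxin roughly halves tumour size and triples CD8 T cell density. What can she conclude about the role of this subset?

Diphtheria toxin kills mouse cells that express the introduced receptor. An IRES-receptor cassette at Foxp3 is expressed wherever Foxp3 is transcribed. Restricting it to cells that have expressed IL-10 requires a Cre-dependent element, such as a loxP-flanked stop sequence ahead of the receptor. As described, these mice have none, so Cre has nothing to act on and the toxin will remove IL-10-positive and IL-10-negative Tregs alike.

The smaller tumours and tripled CD8 density therefore support the conclusion that Tregs as a whole favour tumour growth and restrain CD8 accumulation. She cannot assign either effect to the IL-10 subset, which could even restrain tumours while being outweighed by the other Tregs. Randomisation, inactive toxin and replication make the effect credible, but cannot make the depletion selective.

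To answer her question, she needs Il10-Cre combined with a Foxp3 allele carrying a lox-stop-lox receptor cassette. She should confirm by flow cytometry that toxin removes the intended subset and spares the other Tregs, then repeat the tumour experiment.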